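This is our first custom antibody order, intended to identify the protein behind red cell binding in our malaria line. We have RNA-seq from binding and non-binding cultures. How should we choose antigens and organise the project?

Assuming this is P. falciparum rosetting, your best candidate is the PfEMP1 encoded by the dominant var gene in the binding culture. I would immunise with its N-terminal NTS-DBLα domain, which usually mediates binding.

1. Compare stage-matched samples, ideally rings, when var transcription peaks. Assemble var transcripts de novo unless you have your line's genome, because mapping to 3D7 will mislead.
2. Keep every abundant, binder-enriched transcript, even if also present in non-binders, and confirm them by qPCR after independent reselection. One is usual, but pursue any rivals in parallel, since cells may occasionally display a nonbinding passenger alongside the adhesin. Consider RIFINs or STEVORs if no var stands out or binding resists trypsin.
3. Order each complete folded domain, since anti-peptide antibodies often miss native PfEMP1. E. coli is economical but may require refolding, so secreted insect or mammalian expression is the fallback. Request about 3 mg, checked for monomer content. Test binding to uninfected red cells by flow cytometry, starting at 100 µg/ml, alongside known binding and nonbinding domains.
4. Immunise two rabbits per antigen, first screening their pre-immune sera against your cells. Request azide-free IgG from both pre-immune and final bleeds, and allow five to six months overall.
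5. Test live-cell staining and rosette disruption at roughly 10 to 500 µg/ml, using non-binders and pre-immune IgG as controls. Absorb against uninfected red cells if they stain or agglutinate.

Specific staining plus domain binding and disruption is strong evidence for your assignment, whereas staining alone could reflect a passenger. Freeze plenty of early binding stocks now, because var expression will drift while you wait.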